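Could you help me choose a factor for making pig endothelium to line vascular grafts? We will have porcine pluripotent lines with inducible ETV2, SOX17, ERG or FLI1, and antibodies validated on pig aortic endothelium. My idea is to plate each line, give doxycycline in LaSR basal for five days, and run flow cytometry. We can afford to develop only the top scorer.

A quick ranking could hand your budget to whichever factor happens to suit that one protocol. In human pluripotent cells, culture conditions can hide much of a factor's ability. Replating on day 2 takes SOX17 in H9 cells from a few percent VE-cadherin positive to almost half, and ETV2 converts about three times as well in plain DMEM/F12 as in LaSR basal. Pig cells may or may not behave alike, but effects that large are worth checking before you commit.

1. Grow all four lines in the same maintenance medium, and use one batch of each for the whole comparison. Keep any added growth factors identical across conditions.
2. Divide each batch among LaSR basal, mTeSR and plain DMEM/F12 without insulin. For each medium, prepare wells to be replated and wells to stay in place. That gives six conditions per factor, each of which needs an uninduced partner.
3. Add doxycycline and change the medium daily.
4. On day 2, replate the designated wells. As a starting method, use Accutase for five minutes at 37°C and seed 18,000 cells/cm² on iMatrix-511 with 5 µM Y-27632. Record what fraction of the harvest you reseed.
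5. On day 5, count the cells and score VE-cadherin, CD34 and CD31 separately, since one marker can be high while another stays low.
6. Multiply each count by the positive fraction, and divide by the fraction reseeded where that applies. If the percentage rises but this yield does not, record a purity gain. The distinction matters when you have a graft surface to cover.
7. For a factor that stays low everywhere, verify expression, then try other densities, longer induction and FGF2. Set it aside if it is expressed and still fails.

Finally, compare the factors at their individual best settings, and develop the winner together with the medium and handling that made it work.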